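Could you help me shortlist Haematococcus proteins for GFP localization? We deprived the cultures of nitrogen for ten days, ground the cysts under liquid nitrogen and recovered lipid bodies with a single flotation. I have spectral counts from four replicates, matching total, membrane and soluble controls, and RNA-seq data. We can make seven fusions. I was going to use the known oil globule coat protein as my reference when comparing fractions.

Real coat proteins can be plentiful in a preparation like yours without being enriched over any control. Don't derive a cutoff from your reference's ratio or abandon the samples over it. Just confirm that it is abundant and that the droplets stain as intact bodies.

For proteins with two or more peptides found in all four replicates, convert counts per residue into shares of each sample and average them. Skip obvious contaminants and choose mostly from the top, including a few unenriched proteins. Don't let RNA induction or anchor predictions overrule that order. Evidence for it is limited, so costain every fusion for neutral lipid.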